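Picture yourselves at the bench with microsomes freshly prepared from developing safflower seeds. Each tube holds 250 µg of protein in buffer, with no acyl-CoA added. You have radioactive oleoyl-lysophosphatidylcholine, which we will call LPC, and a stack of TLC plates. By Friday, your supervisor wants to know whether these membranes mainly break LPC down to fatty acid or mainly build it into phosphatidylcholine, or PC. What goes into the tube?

Many of you will say plenty of substrate. That suits a maximal rate, but here a large excess can make fatty acid dominate and conceal the PC route.

Let the membranes set the dose. Isolate their own LPC by TLC and quantify it by gas chromatography against an internal standard. Expect around 14 nmol per milligram, which would be 3.5 nmol in your tube. Call that E, and add an amount A that matches it or falls slightly short. If you need more counts, use hotter LPC.

Follow the reaction for fifteen minutes at 30 °C. We have little evidence on where the switch happens, so also try half, twice and five times E.

When you scrape, take the diacylglycerol band. Its label probably came through new PC, and omitting it can lose about a third of your transacylation signal. Add those two bands to get T, then divide by T plus the fatty acid counts. That is your transacylated share.

For nanomoles, remember that native LPC dilutes your label. Multiply the stock specific activity by A/(A + E) to get S. Assuming both sources behave alike, you made about T/(2S) nmol of PC.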